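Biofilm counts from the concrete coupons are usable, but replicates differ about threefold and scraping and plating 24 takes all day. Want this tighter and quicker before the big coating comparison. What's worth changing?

I'd replace scraping with batch sonication and switch to drop plating. Scraping misses cells in pores and varies by hand, so it probably costs you both time and precision.

1. Rinse each coupon with three gentle dips, then place it in a tube with enough PBS and 0.05% Tween 80 to cover it. Use a validated neutralizer if any coating is antimicrobial.
2. Vortex for 30 seconds, sonicate for 5 minutes in a degassed bath at about 40 kHz, and vortex again. Repeat on a few coupons in fresh buffer, and add a cycle if that releases over 10% more. Check coated and bare concrete, and confirm that a cell suspension survives the treatment.
3. Dilute in a 96-well plate with a multichannel and plate triplicate 10 µL drops, counting those with 3 to 30 colonies.
4. Use one concrete batch with the same finish and exposed area. Leach or carbonate coupons until surface pH is steady, since alkalinity affects growth.
5. Randomize coupon positions and include every coating and bare controls in each of three independent runs.

Threefold is only about 0.5 log, which is fairly normal for biofilms. Pilot six coupons per method, diluting each suspension twice. If duplicates agree but coupons still differ, the spread comes from growth or removal, and extra coupons will help more than extra plates.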